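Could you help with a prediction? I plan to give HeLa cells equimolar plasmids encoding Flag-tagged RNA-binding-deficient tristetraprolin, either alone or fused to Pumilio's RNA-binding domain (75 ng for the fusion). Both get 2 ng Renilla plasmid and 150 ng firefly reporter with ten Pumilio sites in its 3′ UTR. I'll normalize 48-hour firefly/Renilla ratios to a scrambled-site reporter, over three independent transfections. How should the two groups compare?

Tristetraprolin (TTP) normally grips AU-rich elements through its zinc fingers and uses its flanking regions to recruit the CCR4–NOT deadenylase and decapping factors. Disabling RNA binding leaves those effector regions intact but gives them no way to find a transcript. Pumilio's RNA-binding domain supplies a new address, so the fusion should gather on the ten sites in your firefly 3′ UTR, promoting deadenylation and decay and reducing translation.

The fusion group should therefore have a clearly lower normalized firefly/Renilla ratio than the group given mutant TTP alone. Untethered TTP should behave much like an empty vector, and neither protein should have much specific effect on the scrambled reporter. Ten sites and 48 hours favour substantial repression, although the exact fold change depends on expression.

HeLa cells do have their own PUM1 and PUM2, which can bind these sites and might pull the TTP-alone value below 1. Could that hide the difference? They would have to repress the reporter about as strongly as the fusion does, or keep it off the sites. That is unlikely with an overexpressed fusion carrying a potent decay effector, and the endogenous proteins are present in both groups, so they mainly set the baseline.

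Divide the fusion's normalized ratio by the TTP-alone ratio within each transfection. I would expect a value well below 1 in all three, reflecting repression that depends on tethering TTP to the message.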